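A seaweed chemist would naturally assume that whatever calcium precipitates from an extract is alginate, the gelling polysaccharide. After mild extraction, however, the pellet contains much else, including fucose-rich polymers, and weighing it greatly inflates the yield. Any total with several sources exaggerates the one whose name it carries.

Users bring this facility a related calculation.

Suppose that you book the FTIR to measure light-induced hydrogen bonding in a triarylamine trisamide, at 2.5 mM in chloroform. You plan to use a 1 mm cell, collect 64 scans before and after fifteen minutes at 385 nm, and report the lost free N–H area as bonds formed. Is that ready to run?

The lost area is your pellet, and hydrogen bonding is your alginate. The unwanted material corresponds to photo-oxidised species, which drain the same band, so you would overstate bonding. A pellet can be analysed into its ingredients, but subtracting the radical percentage won't repair your figure. A few percent of radical cations affects the spectra of several times as many molecules, probably through mixed-valence aggregates.

Before running, add a dark control of matching age and thermal history, and arrange prompt EPR and small-angle scattering. Report irradiated bonding as "at most Y%, with R% radicals". Assign bands near 3200 and 1566 cm⁻¹ to oxidised species, and claim assembly only if those at 3290 and 1655 cm⁻¹ grow beyond the control and scattering agrees.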